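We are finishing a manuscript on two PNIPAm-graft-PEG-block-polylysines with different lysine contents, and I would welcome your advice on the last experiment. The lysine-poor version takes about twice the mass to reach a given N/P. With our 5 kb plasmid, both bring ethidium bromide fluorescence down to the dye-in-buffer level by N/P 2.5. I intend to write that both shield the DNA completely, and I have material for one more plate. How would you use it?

Spend it on repeating both titrations beside identically handled wells containing polymer and dye but no plasmid. Match each copolymer at every concentration, since equal N/P means different masses here.

Such polymers can themselves cut ethidium fluorescence by approximately 25%, so reaching the dye level can mask appreciable exposed DNA. That figure has limited support, and these wells will supply yours.

Subtract the matching polymer well from each polyplex reading, divide by stained free plasmid minus dye alone, and multiply by 100. Withhold "completely" until you have seen this remaining dye accessibility.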